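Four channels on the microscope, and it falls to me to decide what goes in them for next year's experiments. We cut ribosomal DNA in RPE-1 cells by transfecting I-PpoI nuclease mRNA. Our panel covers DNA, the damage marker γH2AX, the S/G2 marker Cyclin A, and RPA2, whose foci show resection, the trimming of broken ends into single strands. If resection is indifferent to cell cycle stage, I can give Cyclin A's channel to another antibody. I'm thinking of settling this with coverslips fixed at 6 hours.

Six hours could talk me into dropping a marker we need. In RPE-1 given this mRNA, resection is mostly restricted to S/G2 for 2 hours, but G1 cells start joining by about 4, so the stages can look alike later.

I'll fix one transfection at both 2 and 6 hours, count nucleolar RPA2 foci per γH2AX-positive cell, and split the counts by Cyclin A status, taking each group's background from an inactive-nuclease control. Late G1 signal gets its own plot. If S/G2 leads at 2 hours, Cyclin A keeps its channel.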